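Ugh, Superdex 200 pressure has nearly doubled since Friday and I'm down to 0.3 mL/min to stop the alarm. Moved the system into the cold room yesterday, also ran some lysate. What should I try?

The cold probably explains most of it. Water is about 1.5 to 1.7 times as viscous at 4 °C as at room temperature, so pressure rises accordingly. Halving your usual flow is normal there, and 0.3 mL/min is reasonable for a 10/300 column. Go slower still with glycerol or 20% ethanol, and don't raise the alarm limit.

To see whether the lysate contributed, run buffer at Friday's flow divided by 1.6. If the pressure is about what it was on Friday, carry on. If it is clearly higher, bypass the column. High pressure without it points to the inline filter or tubing, so replace the filter first.

If the column is responsible, wash at low flow with one column volume of 0.5 M NaOH, then two of water and at least two of buffer, until pH and conductivity settle. This is easier at room temperature, once the column has warmed up. If that fails, change the top filter and check for a gap above the bed. Run an acetone efficiency test before trusting it with a precious sample.

In future, spin lysate at 20,000 g for 20 minutes and filter it at 0.22 µm, adding nuclease first if it is viscous. Use degassed buffers already at cold room temperature, too.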